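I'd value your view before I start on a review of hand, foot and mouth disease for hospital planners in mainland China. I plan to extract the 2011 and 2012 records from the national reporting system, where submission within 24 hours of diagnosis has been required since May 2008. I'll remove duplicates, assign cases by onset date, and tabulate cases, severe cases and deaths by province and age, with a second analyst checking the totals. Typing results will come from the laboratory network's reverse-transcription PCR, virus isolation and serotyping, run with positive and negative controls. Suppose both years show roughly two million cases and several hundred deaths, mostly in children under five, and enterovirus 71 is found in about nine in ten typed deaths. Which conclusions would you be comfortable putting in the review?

Your totals will count people who sought care, were diagnosed and were notified, so they respond to reporting as well as to disease. One concern is that the apparent surge in 2008 partly reflected the arrival of mandatory notification. That would matter for a claim about when or how quickly the disease emerged, but both your years fall well after the change. Better reporting reveals existing illness, and if there were little disease it could not produce millions of consultations and hundreds of child deaths in two successive years.

Other rash illnesses can be misdiagnosed as hand, foot and mouth disease, while mild cases often go unreported. However, most notifications would have to be wrong to overturn the picture of a large burden in young children. That is implausible for a fairly distinctive syndrome with laboratory support, and missed cases would only make the burden larger.

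The typing detects viral RNA or viable virus in the patients sampled. Could enterovirus 71 be a bystander, or overrepresented among the deaths that were tested? If it had no special role, its share of deaths should resemble its share of mild cases, where coxsackievirus A16 and other enteroviruses are also common. Reaching nine in ten through selection alone would take an extreme bias, and the figure fits its established ability to cause brainstem encephalitis and cardiopulmonary failure.

I would be comfortable concluding that the disease imposed a large burden in both years, with roughly two million reported cases annually, concentrated in children under five. Death was rare, at a few per ten thousand reported cases, and enterovirus 71 was the predominant cause among typed deaths. Give the number typed, and keep that proportion specific to fatal cases. For planners, this supports substantial paediatric outpatient capacity, prompt recognition of severe disease and access to intensive care, guided by your provincial severe case counts.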